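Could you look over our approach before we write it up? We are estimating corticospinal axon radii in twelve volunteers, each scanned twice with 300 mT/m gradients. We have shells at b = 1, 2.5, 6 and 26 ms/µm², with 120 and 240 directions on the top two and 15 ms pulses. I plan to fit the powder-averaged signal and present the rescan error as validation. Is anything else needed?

Above all, calculate the radius two ways and see whether the answers match. Purely axonal signal requires that they do, whereas rescanning simply reproduces any bias.

Fit sixth-order spherical harmonics with a Rician likelihood. Take the order-zero norm (spherical mean, SM) and order-two norm (spherical variance, SV), normalize to b = 0, and average within coherent segments to SNR around 100.

For your top shells, use r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), once with y = √b·SM and once with y = b^(3/2)·SV/(2bD∥ − 3). Get the axonal parallel diffusivity D∥ from a standard-model fit to your lowest three shells. In κ = 7γ²G²δ/(48D₀), enter the gyromagnetic ratio, gradient amplitude, pulse length and D₀ = 2.5 µm²/ms.

Look for paired offsets, and ask whether Lin's concordance between estimators approaches your rescan concordance. If simulated noise, dispersion and plausible D∥ changes cannot explain a gap, label both values effective MR radii. Please don't just switch to SV. It rejects somas, but glial processes can raise both numbers, usually SM further.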